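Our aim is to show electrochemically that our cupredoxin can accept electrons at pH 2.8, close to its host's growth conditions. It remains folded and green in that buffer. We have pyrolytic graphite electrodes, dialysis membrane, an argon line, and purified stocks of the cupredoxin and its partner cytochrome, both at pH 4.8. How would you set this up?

Native acidity becomes a different challenge once a protein is held against an artificial surface. The combination can destroy activity that acid alone spares, most likely by deforming the adsorbed molecules.

On graphite, your cupredoxin's direct wave collapses by pH 3.5 and doesn't come back. A flat trace at 2.8 would wrongly suggest that it can't accept electrons there.

Plan on acidification being irreversible. Gather direct data at 4.8 first, and locate the limit with fresh films, checking each for recovery. To go lower, let the more tolerant cytochrome carry the electrons. Preincubate the proteins in equimolar amounts, trap both under the membrane, and scan at 2 mV/s, since 200 mV/s hides the mediated peak. Compare with each protein alone, a non-partner and a redox-inactive variant. Report the peak as evidence of reduction, but don't quote its position as a midpoint, because it depends on kinetics.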